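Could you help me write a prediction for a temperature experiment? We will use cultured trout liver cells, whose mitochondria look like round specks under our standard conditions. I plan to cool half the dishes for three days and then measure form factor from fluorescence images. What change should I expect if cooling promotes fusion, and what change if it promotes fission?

Each value comes from a speck's outline, as perimeter²/(4π × area), so your controls will sit near the minimum of 1. Either process could raise it, because tubules and buds are both less circular, as are unresolved clumps. That geometry applies to trout specks just as to the dots in human GM-CSF macrophages, but it cannot predict your cells' response. Record any increase as reduced circularity, compare lengths and areas with same-day controls, and review coded images. Favor elongation for longer, smooth tubules, and fission for budded forms among smaller pieces.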